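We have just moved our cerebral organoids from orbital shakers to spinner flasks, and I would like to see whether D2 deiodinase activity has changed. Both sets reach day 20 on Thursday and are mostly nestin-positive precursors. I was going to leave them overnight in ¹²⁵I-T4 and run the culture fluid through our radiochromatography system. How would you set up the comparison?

Organoids this young can have active D2 while releasing no measurable T3, so both sets could falsely read zero. Retention inside precursors is suspected but unproven. On Thursday, sonicate several pools from each vessel on ice. Give equal amounts of protein your tracer, 2 nM T4 and 20 mM dithiothreitol, plus 10 nM unlabeled T3 to compete for the T3-degrading enzyme D3. Try two hours at 37°C, checking linearity, then methanol-extract each tube's full contents for chromatography. Compare blank-corrected T3 formation per milligram per hour to see whether enzyme capacity differs.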